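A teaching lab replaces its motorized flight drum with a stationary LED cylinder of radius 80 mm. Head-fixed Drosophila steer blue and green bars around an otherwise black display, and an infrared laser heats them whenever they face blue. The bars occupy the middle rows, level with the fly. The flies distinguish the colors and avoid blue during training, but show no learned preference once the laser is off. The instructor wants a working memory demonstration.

Most people would first add training, so why might that fail?

It leaves the bars at eye level, where patterns on black can yield almost no memory despite normal discrimination and heat avoidance.

What should change?

Center the bars at +20°, which is 80 × tan(20°), or 29 mm above the eye. Level each head, because upward pitch lowers the frontal image on the eye.

How should success be judged?

Calculate (safe time − punished time)/total time in fresh flies with the laser off. Try neighboring heights too, since the optimum may vary between rigs.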